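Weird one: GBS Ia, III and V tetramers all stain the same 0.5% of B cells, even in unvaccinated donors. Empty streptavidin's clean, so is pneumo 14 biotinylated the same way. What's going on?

My best bet is sialic acid binding to Siglecs on those B cells. All three capsules carry terminal α2,3-linked sialic acid, and pneumo 14 is essentially type III without it. Your controls largely clear streptavidin, biotin and the linker. Siglec-9 recognises this linkage and is the one to block, whereas CD22 is a poor fit because it's on most B cells and prefers α2,6.

Add unlabelled anti-Siglec-9 at 10 µg/mL before the tetramers (try 15 to 20 minutes on ice, without washing). The block may be partial, so compare with and without it, including a vaccinated donor. The shared population should shrink while single-serotype cells persist. If so, block routinely.

Whatever remains could be cross-reactive BCRs or a shared contaminant, most likely group B carbohydrate. It readily co-purifies with capsule and is rich in rhamnose, which people commonly have natural antibodies against. Also, if you biotinylated with periodate or carbodiimide, you may have modified the sialic acid and created a shared epitope that pneumo 14 lacks.

One experiment on an unvaccinated donor should separate these. Pre-incubate aliquots for 30 minutes with a 50- to 100-fold excess of group B carbohydrate (or extract from a capsule-negative strain), or with unmodified GBS polysaccharide of another serotype. Alongside, stain with sialidase-treated and mock-treated probes, confirming desialylation by loss of MAL-I lectin binding. Blocking by group B material points to contamination, while loss after sialidase points to sialic acid. If unmodified polysaccharide can't compete but the biotinylated version can, suspect the chemistry, since modified sialic acid may resist sialidase. Include kappa and lambda, as a strong skew would favour BCR binding over a lectin.

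For contamination, get cleaner polysaccharide or block routinely with group B carbohydrate, much as cell wall polysaccharide is used in pneumococcal assays. For residual sialic acid binding, pre-block with an unlabelled GBS serotype outside your panel, checking that it spares real responses. For a chemistry artefact, remake the probes with much lighter substitution. Don't desialylate your working probes, because you'd lose important epitopes.

Even with blocking, stain the serotypes together, each in its own colour pair, and count only class-switched cells with exactly their serotype's two colours. Report multi-serotype binders separately, as some may be genuine.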